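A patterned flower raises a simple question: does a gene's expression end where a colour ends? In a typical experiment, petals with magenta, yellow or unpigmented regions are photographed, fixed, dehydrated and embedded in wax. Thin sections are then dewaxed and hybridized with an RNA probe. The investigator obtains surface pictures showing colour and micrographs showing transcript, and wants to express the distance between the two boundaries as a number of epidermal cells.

The desired offset is d = e − p, where e and p are the expression and pigment boundaries counted along the same row of cells. A section supplies e. Taking p from a surface picture adds errors from curvature, shrinkage and the uncertain position of the cut, which together may exceed d.

Those errors largely vanish if p comes from the same section. We therefore need a stage at which the section exists and still has colour. Solubility suggests that anthocyanins and aurones would be gone before cutting, yet in snapdragon they can survive embedding and disappear only during dewaxing and later processing. The time to record p is thus after sectioning and before dewaxing, and the procedure follows.

1. Since colour must be visible, embed without eosin, cut across the boundary, mount, dry and inspect unstained under brightfield. Fresh photographs are a useful backup, but blocks lacking them remain worth cutting.
2. Since pigment could move, confirm that it occupies the expected layer, spares unpigmented regions and agrees between consecutive sections.
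3. Since the fields must be found again, photograph every section in wax at constant exposure and white balance. Include overviews and close-ups with landmarks, and log position and orientation.
4. Since the loss is irreversible, verify the images before dewaxing.
5. Since residual colour could mimic signal, hybridize with a sense control alongside.
6. Since aligning on the boundaries would force d towards zero, rephotograph the fields and align on anatomy.
7. Mark e and p independently in several flowers. Landmarks excluded from alignment estimate its error, and any smaller offset is unresolved.

A resolved offset may reflect timing, because pigment can outlive transcripts. The premise also rests on qualitative observation, so precision of a few cells needs checking against fresh tissue. Test a section for each species, stage and protocol, and revert to landmarks in fresh photographs if colour is lost or smeared.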